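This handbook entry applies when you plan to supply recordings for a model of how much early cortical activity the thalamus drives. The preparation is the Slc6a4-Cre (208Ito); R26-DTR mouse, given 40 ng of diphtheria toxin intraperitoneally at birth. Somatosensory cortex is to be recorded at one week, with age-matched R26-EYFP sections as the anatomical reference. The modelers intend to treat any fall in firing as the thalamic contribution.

1. Add reporter sections from birth, because the weak layer 6 signal present then is invisible by recording day.

2. Count all populations fluorescent at either age, because even weakly marked ones can be depleted. Expect Tbr1-positive layer 6 neurons to fall by around half.

3. Report 100 × ablated count / control count against toxin-injected Cre-negative mice, so that both groups share any effects of the injection.

4. Send the counts with the recordings, because cortical loss may itself alter firing. Do not call the fall a thalamic contribution until each lesion has been examined alone.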